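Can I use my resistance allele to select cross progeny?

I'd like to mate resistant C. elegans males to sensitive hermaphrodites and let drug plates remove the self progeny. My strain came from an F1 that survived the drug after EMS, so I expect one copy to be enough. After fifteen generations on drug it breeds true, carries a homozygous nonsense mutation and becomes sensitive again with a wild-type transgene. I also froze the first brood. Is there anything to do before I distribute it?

Best answer: Check that one copy really protects, or your plates may kill the cross progeny too. Recreate the nonsense allele in a clean background and test heterozygotes and homozygotes at the original dose. If heterozygotes survive reliably, go ahead.

Your rescue suggests a recessive loss of function, though. The founder might have survived through a second heterozygous mutation in the same pathway. Once your nonsense allele became homozygous, that helper was expendable, and selfing would tend to remove it if its homozygotes were lethal or sterile. There is little evidence on how often this happens, but everything you describe is compatible with it.

If heterozygotes fail, sequence that frozen brood beside the parent. Keep heterozygous protein-altering and splice calls, including low-fraction ones in essential genes that your current strain lacks. Prioritize them by mapping and RNAi, then compare plenty of double heterozygotes with each single heterozygote.

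If only the doubles survive, your strain won't work as the marker you planned. Even with the partner restored, a carrier male would pass an autosomal lethal partner to only half his offspring.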